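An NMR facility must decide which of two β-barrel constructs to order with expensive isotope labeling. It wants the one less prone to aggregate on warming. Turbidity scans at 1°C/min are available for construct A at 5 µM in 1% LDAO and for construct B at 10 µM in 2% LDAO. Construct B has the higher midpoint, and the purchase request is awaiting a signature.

Rescan both constructs at identical protein and detergent concentrations before ordering. The reason follows from how turbidity develops.

Aggregation requires encounters between partly unfolded molecules. Protein makes encounters more frequent, while additional micelles may separate molecules even when already abundant, although that mechanism is unproven. Let p and d be protein and detergent concentrations relative to A's sample. Locally, at one heating rate,

Tm ≈ T0 + a(p − 1) + b(d − 1).

A matched ratio means p = d = s, giving

Tm ≈ T0 + (a + b)(s − 1).

The effects cancel only if b = −a, which nothing guarantees. When detergent dominates, a is negative but a + b is positive. With s = 2, B gains a + b degrees without being any better.

Two unknowns require two series. Vary protein fivefold at fixed detergent to estimate a, and both eightfold together to estimate a + b. Fit only well-folded samples in the linear range, which may end near 2% LDAO. Choose from the matched comparison, then check unlabeled material at NMR concentrations, where this approximation cannot be trusted.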